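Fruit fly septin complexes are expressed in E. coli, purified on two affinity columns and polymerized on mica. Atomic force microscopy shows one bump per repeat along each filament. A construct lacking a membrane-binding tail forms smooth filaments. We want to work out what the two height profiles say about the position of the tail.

Suppose tails repeat at spacing d, each holding lipid volume L. Bumps then repeat at d whatever L is, with volume V = V(tail) + L. Deletion removes both terms, so neither spacing nor disappearance identifies the material.

Nor can we assume L = 0, since imaging suggests, without chemical proof, that bacterial lipid survives detergent lysis, high salt and two columns.

Lipid must therefore be measured independently. Extract each construct and a buffer blank with chloroform and methanol, assay phosphorus in the washed organic phase, and divide blank-corrected moles by moles of complex.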